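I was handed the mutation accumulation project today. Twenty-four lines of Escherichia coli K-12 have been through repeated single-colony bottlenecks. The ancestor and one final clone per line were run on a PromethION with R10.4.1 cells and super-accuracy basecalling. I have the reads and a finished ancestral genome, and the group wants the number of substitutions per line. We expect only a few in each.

I should find candidates with both Clair3 and BCFtools, then genotype every clone at the combined positions. Most mutations here will belong to a single line. If Clair3 wrongly judges one heterozygous, `--haploid_precise` erases its only record, and revisiting Clair3's list would leave my count low. Simply allowing heterozygous calls would swap that for a larger burden of false mutations.

I will confirm roughly 100× coverage and map to the ancestor. Clair3 gets the matching model plus `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and BCFtools gets the same BAM files. My short-read habits of quality 30 and frequency 0.9 are too severe, so I will start at about 0.8 and read each quality cutoff from that caller's distribution.

Next I will pool the surviving positions and count bases in all clones, ancestor included. Anything without a clear majority on each strand becomes N. Where the callers disagree, a Clair3 run without the haploid setting will show whether a heterozygous label was responsible. Such a call goes back in only if BCFtools and the pileup support it.

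Masking every repeat would also lower my counts, so repeats stay where reads place uniquely at typical depth. Gubbins would be for recombining lineages, with its removals compared between callers, but these separately propagated clones do not need it.

Matching totals could conceal different mutations, so I will compare positions and alleles. I will also draw a tree per caller and trust no branch on which they conflict.

I have no benchmark for this pooling, and my Clair3 version may behave differently. The callers could also share basecalling mistakes. I will request Illumina reads for several clones to test mapping against polished assemblies, since neither is always better, and consult those assemblies for any doubtful grouping of lines.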